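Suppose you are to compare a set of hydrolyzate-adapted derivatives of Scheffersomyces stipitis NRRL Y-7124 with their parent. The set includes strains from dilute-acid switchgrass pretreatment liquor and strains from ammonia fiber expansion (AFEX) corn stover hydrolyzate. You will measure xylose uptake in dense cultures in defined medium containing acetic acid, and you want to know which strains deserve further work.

**Question 1. Growing every inoculum on xylose would remove induction lag. Why is that not enough?**

The preculture sugar changes which strains win. In this system, derivatives of one line adapted only in switchgrass liquor are no faster than the parent after growth on xylose. After growth on glucose they are two to three times as fast, because they roughly keep their rate while the parent loses about two-thirds of its own. AFEX-adapted strains lead after xylose but resemble the parent after glucose. Either preculture alone can therefore miss about half of the improved strains. Liquor adaptation may ease the switch between sugars, but that is unproven, and the cells could simply be in better condition at harvest.

**Question 2. How should you set up and score the comparison?**

Grow every strain, including the parent, in two defined-medium precultures, one with 150 g/L glucose and one with 150 g/L xylose, at pH 6 and 25°C for 96 h. Record residual sugar and ethanol at harvest to spot differences in condition. Pitch each at an A620 of 50 into defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. Calculate specific uptake as xylose consumed per unit of biomass per hour, and average it over the acid levels. Make two rankings, each against the parent grown on the same sugar.

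**Question 3. Imagine that a strain comes first after xylose and last after glucose. Your process consumes glucose first. Should you drop it?**

No. The glucose-grown ranking carries over only weakly to glucose-rich switchgrass hydrolyzate, where a strain from the bottom can have the best volumetric ethanol productivity. Advance it with the other winners from both rankings, and choose among them in your real hydrolyzate using volumetric as well as specific rates.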